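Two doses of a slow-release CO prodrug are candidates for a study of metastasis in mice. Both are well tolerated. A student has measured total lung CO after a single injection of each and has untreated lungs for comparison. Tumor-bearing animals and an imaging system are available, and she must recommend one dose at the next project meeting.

**If one dose leaves lung CO apparently unchanged, is it ruled out?**
No. The large, variable endogenous pool can mask an addition sufficient to slow metastasis.

**What comparison should she make?**
She should image tumors weekly for two to four weeks, comparing each dose with an equivalent amount of CO-depleted product to isolate the effect of CO.

**Which dose should she recommend?**
She should choose the lowest tolerated one that meets a preset, meaningful reduction in growth rate, with the 95% interval for the log-signal slope difference lying below zero.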